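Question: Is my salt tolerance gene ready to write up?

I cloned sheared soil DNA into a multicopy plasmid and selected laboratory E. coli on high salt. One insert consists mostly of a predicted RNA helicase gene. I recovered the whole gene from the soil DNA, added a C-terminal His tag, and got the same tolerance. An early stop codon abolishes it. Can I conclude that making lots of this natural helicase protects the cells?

Best answer: Sheared fragments can end inside a gene, letting translation run into the vector and add foreign residues. Your His tag also changes the protein's end, so both plasmids might protect for that reason. The early stop shows only that protein is needed.

Sequence both junctions, look for the native start and stop, and translate any fusion to its first stop. Then put the complete, untagged gene in the same vector and spot it beside both plasmids and empty vector on the same salt plates. Credit the natural helicase only if it protects comparably.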